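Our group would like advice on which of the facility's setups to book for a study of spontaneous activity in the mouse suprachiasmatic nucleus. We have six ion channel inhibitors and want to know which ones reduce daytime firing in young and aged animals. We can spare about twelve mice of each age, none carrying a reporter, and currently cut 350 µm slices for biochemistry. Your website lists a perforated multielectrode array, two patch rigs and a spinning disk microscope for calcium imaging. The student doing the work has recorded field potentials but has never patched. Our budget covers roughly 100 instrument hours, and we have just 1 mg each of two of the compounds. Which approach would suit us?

Book the perforated multielectrode array. It records many SCN neurons at once, needs no reporter and builds on your student's field recording experience. Learning to patch could consume most of your hours, while calcium imaging requires a virus or difficult dye loading in aged tissue and reports firing only indirectly.

I'd organize the study like this:

1. Spend about 15 hours and two mice of each age on a pilot, establishing stable recordings, onset and washout times, and concentrations. Practice with the plentiful compounds.
2. Cut coronal slices at 250 to 300 µm, which should give one or two containing SCN per mouse. Prepare them early in the light phase and allow an hour of recovery.
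3. Record at 32 to 34 °C with gentle suction and about 2 mL/min perfusion, consistently around four to nine hours after lights on. Alternate young and aged animals.
4. Allow about 15 minutes of baseline, 15 of drug and 30 of washout for fast-acting compounds. Test three reversible compounds per slice in balanced order, include vehicle, and finish with 1 µM TTX to confirm that the signals are spikes. Anything slow or irreversible goes last or on its own slice.
5. Book twenty sessions of four hours for the remaining mice, bringing the total to 95 hours. That gives about five animals per compound per age, enough to screen for large effects but probably not subtle age differences. Treat the mouse as the replicate.

A slow inhibitor can look inactive at 15 minutes. The Ih blocker ZD7288 at 10 µM can need over an hour in thick, cool slices, though your warm, thinner ones should be faster. Before calling a compound negative, try a longer application with an equally long vehicle control. Cells can keep firing through partial block, so if doubt remains, ask an experienced patcher to time the block of the current itself under matching conditions.

For the scarce compounds, 1 mg at a molecular weight of 500 makes 200 mL at 10 µM, or only six 15-minute applications at 2 mL/min. Recirculating 10 to 15 mL of oxygenated solution would cover the study. Freeze single-use aliquots, and if either is a peptide, add 0.1% BSA to limit losses to tubing.

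If the pilot yields too few units in aged slices, fall back on loose cell-attached recording, which is much easier to learn than whole-cell, and test fewer compounds.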